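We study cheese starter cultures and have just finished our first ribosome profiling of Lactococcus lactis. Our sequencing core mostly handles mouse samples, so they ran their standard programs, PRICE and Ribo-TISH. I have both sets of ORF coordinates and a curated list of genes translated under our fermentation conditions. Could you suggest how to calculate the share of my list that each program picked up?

Most people would join the tables on stop position, which can make a program look excellent even when it recovers few whole genes. Both of your callers were developed on eukaryotes and often return short pieces of bacterial genes. An in-frame piece ends at the same stop as its parent, however little of the gene it contains.

I would make length part of the match.

1. Export coding regions as stranded BED files, keeping each caller separate.
2. Run `bedtools intersect -u -s -f 0.7 -r -a curated.bed -b price.bed | wc -l`, then do likewise for Ribo-TISH. This demands that the shared stretch make up at least 70% of both gene and call.
3. Divide by the size of your list. Quote this as your headline sensitivity, bearing in mind that 70% is a practical choice with no proven optimality.
4. Report the results at `-f 0.01` and `-f 0.9` alongside it.
5. If the loose score is much higher, browse the genes that account for the gap. Short calls sitting inside them indicate truncation, while calls clipping their edges may belong to neighbors.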